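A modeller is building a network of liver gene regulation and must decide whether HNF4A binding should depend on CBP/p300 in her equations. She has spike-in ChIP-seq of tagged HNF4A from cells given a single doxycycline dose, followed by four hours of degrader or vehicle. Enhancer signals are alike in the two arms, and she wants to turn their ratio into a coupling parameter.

Recovered DNA reflects bound molecules, so below saturation S ≈ kAb, where k is technical recovery, A is nuclear abundance and b is binding per molecule. Spike-ins cancel only k, leaving

S(drug)/S(vehicle) ≈ [A(drug)/A(vehicle)] × [b(drug)/b(vehicle)].

Her parameter requires the last factor. Limited evidence indicates that brief CBP/p300 degradation can increase transgene expression, so a ratio of one could mean 2 × ½. Saturation and cooperativity make dividing by A unreliable. She should therefore immunoblot both arms and, if they differ, titrate doxycycline separately until nuclear levels match, then repeat the ChIP before fitting.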